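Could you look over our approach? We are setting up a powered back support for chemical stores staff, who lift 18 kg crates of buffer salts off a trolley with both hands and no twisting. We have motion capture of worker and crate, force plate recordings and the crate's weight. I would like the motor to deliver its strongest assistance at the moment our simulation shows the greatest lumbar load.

Measure hand forces before programming the motor. Forces calculated from crate mass ignore the trolley's lingering support, so in the first and last quarters of handling, lumbar peaks can be up to roughly 25% too large and displaced towards pickup or placement. Your assistance could be mistimed.

Fit six-axis handle sensors and use their loads in place of the crate's mass. Meanwhile, distrust any peak where the vertical pelvis residual, the simulation's artificial balancing force, exceeds 5% of peak net external force, however good its average. Findings differ among laboratories, so compare both versions yourself.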